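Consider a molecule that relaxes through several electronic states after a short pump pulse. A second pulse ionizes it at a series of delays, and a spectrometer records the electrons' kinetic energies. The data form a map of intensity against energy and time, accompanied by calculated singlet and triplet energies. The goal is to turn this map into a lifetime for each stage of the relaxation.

Photoionization preferentially removes the excited electron while leaving the existing hole where it was. Each state i thus has a favored cation state c(i), and a deeper hole means a higher cation energy. Energy conservation, evaluated at the geometry of i, gives

eKE(i) ≈ E(probe) − [E(c(i)) − E(i)].

The signal is a weighted sum of populations, S(t) = Σ w(i)P(i,t). When eKE(i) is negative, the favored channel closes and w(i) becomes small. An absent component can therefore mean either little population or little sensitivity. Assuming the former can make a slow cascade look fast, and denser delays cannot change the weight.

It follows that you should calculate every state's configuration, identify c(i), and flag negative or marginal eKE values. Treat triplets separately, since visible singlets cannot vouch for a triplet with a different hole.

This approximate argument has had little direct testing as an explanation for missing steps. Check flagged states at high binding energy with an extreme-ultraviolet probe, or by transient absorption at the same pump wavelength. If every channel is comfortably open, consider rapid decay or overlapping bands.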